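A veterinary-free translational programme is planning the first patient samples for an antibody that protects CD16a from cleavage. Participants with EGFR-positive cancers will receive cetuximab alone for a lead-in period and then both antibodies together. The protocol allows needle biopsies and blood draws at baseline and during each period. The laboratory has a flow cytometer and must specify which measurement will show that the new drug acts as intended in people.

Most people would first stain the biopsy, expecting more CD16a on infiltrating cells once the drug is added. To see why this can mislead, consider how the signal arises:

surface receptor now = starting amount + amount delivered − amount internalised − amount shed.

The drug targets only the last term. A difference between two samples measures that term only if the others change little. In a tumour, sustained receptor engagement and cytokines such as TGF-β may reduce delivery or increase internalisation by more than the drug saves. That explanation remains unproven, but in mice an effective combination can leave tumour NK cells and macrophages with less CD16a. A falling biopsy signal is thus compatible with successful blockade.

The balance also shows that there must be shedding to prevent. Circulating NK cells are the best candidates, because cetuximab can lower their CD16a and blockade can prevent it, whereas monocytes may show no loss. This leads to the following procedure.

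1. Name blood NK cells as the primary readout and treat biopsies as exploratory.
2. Draw anticoagulated blood at matched times after dosing, lyse red cells and stain promptly in the cold.
3. Use a CD16 clone shown not to compete with the drug.
4. Gate live CD45⁺CD3⁻CD56⁺ singlets and exclude myeloid cells. Never select on CD16, which would discard the cells that shed it.
5. Set a fluorescence-minus-one threshold and calculate 100 × CD16a⁺ NK cells / all NK cells.
6. For each participant, confirm a drop from baseline during cetuximab, then test for recovery during the combination.

The support comes from limited mouse work, so check that initial drop in the first participants before setting acceptance limits. If it is absent, the comparison cannot judge the drug. In that case, stimulate NK cells with PMA, with and without drug, and look for both preserved surface CD16a and reduced soluble CD16a.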